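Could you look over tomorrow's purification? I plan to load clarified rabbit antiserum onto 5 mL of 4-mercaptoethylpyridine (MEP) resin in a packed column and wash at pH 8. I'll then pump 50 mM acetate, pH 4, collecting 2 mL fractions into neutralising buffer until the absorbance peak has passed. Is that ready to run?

A weak eluent facing plenty of adsorbent can struggle when one small portion of liquid has to do all the work. With MEP particles mixed in a tube at 20 mg/mL, your buffer can release under a fifth of the antibody, probably in part from limited buffering. There, 0.5 M acetate can help more than a lower pH, at some cost in purity. Reports are mixed, so check that if you ever move to batch elution.

Your resin, however, sits in a flowing stream. Fresh acetate keeps arriving until the bed is acidified, and freed antibody is carried away. This is the job that the standard eluent was designed for, so run it as written.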